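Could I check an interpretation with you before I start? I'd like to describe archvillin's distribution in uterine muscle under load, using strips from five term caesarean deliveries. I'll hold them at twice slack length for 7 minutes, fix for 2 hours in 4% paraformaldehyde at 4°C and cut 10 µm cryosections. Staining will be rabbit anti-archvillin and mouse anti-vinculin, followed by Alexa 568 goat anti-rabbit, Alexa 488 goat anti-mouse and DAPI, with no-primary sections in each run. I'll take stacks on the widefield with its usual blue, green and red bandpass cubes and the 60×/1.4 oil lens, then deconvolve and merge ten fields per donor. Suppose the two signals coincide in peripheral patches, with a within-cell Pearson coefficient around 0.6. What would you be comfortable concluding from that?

I start from what widefield deconvolution works best on: thin, clear specimens with little background. Uterine muscle contains autofluorescent matrix that could appear in both channels and mimic overlap. But it would need to rival the Alexa signals in discrete patches within cells, and your no-primary sections would reveal that at matched exposures. Bleed-through between these dyes should be small with bandpass cubes.

I also wonder whether a 10 µm section lets blur merge separate structures. That thickness is workable for deconvolution, and term myocytes are large enough to distinguish edge from interior. Resolution of roughly 0.25 µm laterally and 0.7 µm axially could raise the coefficient somewhat, but is unlikely to create matching patches and gaps along the cell edge.

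With dim controls and agreement across donors, I'd be comfortable concluding that archvillin partly colocalizes with vinculin at peripheral sites consistent with dense plaques in stretched term myometrium. I'd read 0.6 as a moderately strong intensity correlation, which doesn't mean 60% overlap or direct binding. That meets your descriptive aim, while saying that load recruited archvillin there would require slack strips for comparison.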